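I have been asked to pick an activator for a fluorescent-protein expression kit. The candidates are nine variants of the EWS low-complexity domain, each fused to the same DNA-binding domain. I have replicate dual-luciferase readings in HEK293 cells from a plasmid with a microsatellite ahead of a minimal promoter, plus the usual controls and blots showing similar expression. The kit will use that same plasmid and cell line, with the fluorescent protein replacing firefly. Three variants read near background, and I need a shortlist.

Before dropping those three, I should think about when a low reading deceives. An EWS-domain mutant can do almost nothing on an isolated repeat and still activate a native promoter containing it. That matters when the stripped-down reporter stands in for natural genes, whose surrounding sequence it lacks.

Here the kit uses the very repeat, minimal promoter and cells that I assayed. No native context has been left out. A variant that needed a natural promoter around the repeat would fail in the kit too, so cloning one could not change my choice.

I will therefore rank the readings I have. Fold induction F is firefly/Renilla divided by the same ratio with empty expression vector, and relative activity is (F_variant − 1)/(F_wild-type − 1). Replicate scatter in the domain-deletion control defines background. Variants within that range are dropped, and the strongest reproducible activators go forward for confirmation with the fluorescent protein. My record will say that the rejected variants did not activate the kit's promoter.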